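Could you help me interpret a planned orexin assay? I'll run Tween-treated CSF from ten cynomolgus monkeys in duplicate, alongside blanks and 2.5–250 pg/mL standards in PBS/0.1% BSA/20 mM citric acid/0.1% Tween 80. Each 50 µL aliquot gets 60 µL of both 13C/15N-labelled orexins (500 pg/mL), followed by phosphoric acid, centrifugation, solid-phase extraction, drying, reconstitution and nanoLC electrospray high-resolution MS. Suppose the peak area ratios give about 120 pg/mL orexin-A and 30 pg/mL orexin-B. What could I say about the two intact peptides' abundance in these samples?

My first question is whether the peptides could stick to surfaces, extract or ionise differently enough to create a fourfold gap. They do behave differently, but each has its own labelled counterpart, added before acidification and extraction, which shares its subsequent losses and ion suppression. That also makes the surrogate calibration matrix reasonable. The spike equals 600 pg/mL of sample, so even 1% unlabelled impurity would contribute only 6 pg/mL, which equally spiked standards would account for.

What about losses before spiking? Orexin-B is linear and has an oxidisable methionine, whereas orexin-A has two disulfides and a blocked N-terminus, so I would expect B to be the more fragile. With masses of roughly 3,560 and 2,900 Da, the readings correspond to about 34 and 10 pM. To get there from equal molar amounts, B would need a selective loss of about 70%. Tween limits adsorption and clean CSF has little protease activity, so I find that unlikely with prompt chilling and frozen storage.

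I would therefore say that these samples contain about 120 pg/mL intact orexin-A and 30 pg/mL intact orexin-B, both comfortably within the calibration range. Orexin-A is about four times as abundant by mass, or 3.3 times by moles. Calling them intact is justified because there is no digestion step and high-resolution MS distinguishes the full-length peptides from fragments. I would not infer unequal production or release, since both come from one precursor and their CSF concentrations also reflect breakdown and clearance in the animal.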